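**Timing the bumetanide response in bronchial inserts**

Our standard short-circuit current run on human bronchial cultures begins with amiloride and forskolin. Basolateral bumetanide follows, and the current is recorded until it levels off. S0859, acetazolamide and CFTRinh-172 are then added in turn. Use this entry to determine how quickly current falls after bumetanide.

1. Confirm the order of additions. S0859 can trigger a short-lived, CFTR-independent increase that biases fits of the decline following it. Here it enters after the bumetanide response has finished, so it cannot affect this measurement.
2. Select everything from the end of bumetanide mixing to just before S0859. No extra blocker, trimming or subtraction is warranted, and the early points help determine the rate.
3. Fit an ordinary exponential decay to a free plateau and examine the residuals. Label the time constant apparent, because it includes bumetanide's diffusion to the cells.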